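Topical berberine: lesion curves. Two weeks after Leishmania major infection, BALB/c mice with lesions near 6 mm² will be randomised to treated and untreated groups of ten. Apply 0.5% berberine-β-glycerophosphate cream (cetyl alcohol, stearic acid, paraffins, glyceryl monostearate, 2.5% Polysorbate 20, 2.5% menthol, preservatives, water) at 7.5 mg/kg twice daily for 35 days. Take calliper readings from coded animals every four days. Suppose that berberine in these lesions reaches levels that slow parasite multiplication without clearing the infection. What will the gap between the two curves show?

BALB/c mice control Leishmania major poorly, so untreated lesions should enlarge steadily and often ulcerate over these five weeks. Lesion area reflects infected macrophages, recruited inflammatory cells and tissue damage. Slower parasite multiplication should therefore slow expansion, after a lag because the existing inflammation persists.

The main attribution risk is that untreated mice receive neither berberine nor the base. A 20 g mouse gets 0.15 mg of drug in about 30 mg of cream per application, including 0.75 mg of menthol. Menthol has weak antimicrobial and some anti-inflammatory activity, and emollients can soften crusts and shift the measured edge. To account for a large, sustained gap, however, the base would have to restrain an aggressive intracellular infection of the dermis for weeks. A small direct effect is plausible, but menthol's likelier contribution is to help berberine penetrate, and berberine is already assumed to reach inhibitory levels.

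Conversely, repeated rubbing with menthol and surfactant could irritate the skin and conceal some benefit. That could matter while lesions are near 6 mm², but modest swelling is unlikely to offset the difference once untreated lesions have grown severalfold.

The curves should start together and then separate progressively, with treated lesions growing more slowly, or perhaps nearly levelling off, and ending smaller at day 35. The gap will most likely reflect real suppression by berberine, without cure, and growth is likely to pick up after dosing stops. Strictly, it measures the benefit of the whole cream over no treatment, so assigning berberine its exact share would require a base-only group.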